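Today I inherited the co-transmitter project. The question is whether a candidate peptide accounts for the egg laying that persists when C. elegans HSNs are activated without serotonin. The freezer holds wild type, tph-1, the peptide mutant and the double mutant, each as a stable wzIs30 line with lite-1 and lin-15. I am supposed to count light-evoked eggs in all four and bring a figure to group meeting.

A quick figure could present poorly developed neurons as proof of co-transmission. These stable lines carry two copies of wzIs30, which leaves some animals with abnormal HSNs. If the double mutant is especially vulnerable, its counts could drop just as they would with redundant transmitters. Having the insertion in all four lines does not protect me.

So I need a transgene-free partner for each line, genotyped and otherwise identical. I will mate homozygous transgenic males to those hermaphrodites and take fluorescent late L4 daughters, knowing that paternal YFP marks heterozygous cross progeny. After 24 hours on all-trans retinal, I will score about 20 per genotype over 60 seconds of light, with no-retinal controls, recording eggs, latency and nonresponders. Every replicate will start from new matings.

I also need to see the HSN cell bodies, processes and vulval synapses in all four genotypes. If the double mutant's neurons are still abnormal, I cannot claim a pure signaling effect. The damage has not been quantified, so I cannot simply subtract an allowance for it.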